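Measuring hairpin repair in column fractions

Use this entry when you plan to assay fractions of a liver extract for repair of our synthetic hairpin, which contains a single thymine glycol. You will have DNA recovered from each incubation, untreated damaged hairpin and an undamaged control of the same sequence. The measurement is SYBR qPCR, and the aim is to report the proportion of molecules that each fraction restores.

1. Design the test primer to cover the lesion and end exactly one nucleotide past it, with A opposite the thymine glycol. In a synthetic hairpin, this holds amplification as much as 50-fold below that of undamaged DNA. Primers ending before or opposite the lesion discriminate less, so more unrepaired material looks repaired.

2. Use a non-proofreading mix, such as Power SYBR, with each primer at 200 nM. A proofreading enzyme collapses the difference between damaged and undamaged hairpin from almost six cycles to about one.

3. Include a lesion-free reference amplicon on the same molecule. This corrects for uneven recovery and loading.

4. Load about 1 attomole to 1 femtomole of template. Lower amounts produce false positives, and higher amounts produce signal during the opening cycles.

5. Program a touchdown of 10 cycles from 64 °C, decreasing by 0.4 °C per cycle, followed by 30 cycles at 60 °C. This extends the difference to about seven cycles, or roughly 1% background.

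6. For weakly active fractions, make the primer's 3′ base a locked nucleic acid. Expect about ten cycles of separation but slower amplification. Do not use two, which nearly stop the reaction.

7. Run both control hairpins on every plate, since they define zero and complete repair. If they barely separate, check the purity of the lesion, rule out proofreading and make sure the undamaged complementary strand cannot amplify. If those checks pass and touchdown was used, try enzymatic cleavage at the lesion.

8. Calculate ΔCt as the test threshold cycle minus the reference threshold cycle. Subtract the undamaged control's ΔCt to obtain ΔΔCt. Assuming doubling per cycle, apparent repair is f = 2^(−ΔΔCt).

9. Take f for untreated damaged hairpin as the background, b, because unrepaired DNA still gives a little signal. Report (f − b)/(1 − b) for each fraction.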